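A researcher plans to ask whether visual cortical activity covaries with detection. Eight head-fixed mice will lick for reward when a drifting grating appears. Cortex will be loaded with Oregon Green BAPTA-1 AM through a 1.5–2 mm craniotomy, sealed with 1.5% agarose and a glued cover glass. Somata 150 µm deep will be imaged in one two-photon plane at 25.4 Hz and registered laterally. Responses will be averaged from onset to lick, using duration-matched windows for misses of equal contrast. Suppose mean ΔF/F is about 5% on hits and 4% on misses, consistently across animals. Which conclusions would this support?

My first thought is that lateral registration assumes the same slice of tissue stays in focus, as it largely does under anaesthesia. An awake mouse may fidget before licking, so axial movement could differ between hits and misses. Could that supply one percentage point?

The small, sealed craniotomy should limit movement to roughly a micrometre or two, against somata about ten micrometres across and a focus several micrometres deep. Bulk-loaded dye also fills the surrounding neuropil, softening the change when a cell moves. Individual cells could still change by a percent, but some would brighten and others dim, and cells selected in focus would tend to dim. Consistent net brightening across eight mice is therefore unlikely to be motion, particularly with the lick itself excluded.

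I also wonder about arousal and movement preparation, which both modulate visual cortex. They could explain much of the difference, but they produce real neural activity, so they limit the interpretation without undoing the association.

I would conclude that superficial visual cortical activity covaries with reported detection, with calcium responses about a quarter larger on hits at matched contrast and duration. That does not show that the extra activity causes detection, is specifically perceptual, or represents exactly 25% more spikes.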